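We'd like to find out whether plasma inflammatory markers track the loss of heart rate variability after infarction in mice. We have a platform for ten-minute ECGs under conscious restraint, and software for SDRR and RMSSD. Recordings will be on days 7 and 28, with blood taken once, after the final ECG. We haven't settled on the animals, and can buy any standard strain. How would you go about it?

Most people would worry about blood sampling disturbing the heart rhythm, but yours comes after all the recordings. I'd concentrate on your need for a wide spread of losses to correlate against. If every subject starts near the minimum, mild and severe cases bunch together, and their differences are mostly noise.

That could happen if you ordered C57BL/6 by default. Their variability under restraint is already slight, probably because sympathetic activity prevails, and infarction may remove almost none. A useful marker could then appear unrelated to autonomic damage.

Let baseline variability on your platform decide the strain. I'd begin with C57BL/6 × 129 F1 hybrids, such as B6129SF1/J, of both sexes at three to six months. Such hybrids can start three to four times higher and fall by 60–80%, but this may not hold everywhere, as other laboratories' findings vary. Compare a few with C57BL/6 before operating. Look for a severalfold gap that closes ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). If you find it, go ahead with hybrids, include shams, and plan around a smaller fall. Expect roughly half the infarcted mice to die, and buy two females or 2.5 males for each survivor needed.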